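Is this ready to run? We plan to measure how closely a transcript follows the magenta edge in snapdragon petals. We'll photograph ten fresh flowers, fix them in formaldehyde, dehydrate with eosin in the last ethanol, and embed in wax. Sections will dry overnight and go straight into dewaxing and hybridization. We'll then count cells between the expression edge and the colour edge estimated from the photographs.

You're estimating one of your two edges indirectly, as though preparation must have wiped it out. But detection needs only a durable trace, and traces often come through rough handling. Protein blotters meet this with acetylated sugars, which sound too delicate for electrophoresis and transfer but can still be detected on the membrane.

For you, the trace is pigment in the embedded petal. As written, the plan could wash that reference away unseen, and the error in matching a curved flower to a shrunken slice could pass for a biological gap.

Snapdragon's magenta and yellow patterns can remain visible in wax sections, although nobody knows why. They go during dewaxing and in situ processing. So leave out the eosin, which could mask them, and inspect a trial section under brightfield. If the edge is clear, photograph every dried section in its wax, holding exposure and white balance constant. Review the images before dewaxing, because there are no retakes. Keep the fresh photographs as backup, and check against fresh tissue before claiming accuracy of a few cells. After hybridization, image the same fields, align on veins, and count between the two edges within each section.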